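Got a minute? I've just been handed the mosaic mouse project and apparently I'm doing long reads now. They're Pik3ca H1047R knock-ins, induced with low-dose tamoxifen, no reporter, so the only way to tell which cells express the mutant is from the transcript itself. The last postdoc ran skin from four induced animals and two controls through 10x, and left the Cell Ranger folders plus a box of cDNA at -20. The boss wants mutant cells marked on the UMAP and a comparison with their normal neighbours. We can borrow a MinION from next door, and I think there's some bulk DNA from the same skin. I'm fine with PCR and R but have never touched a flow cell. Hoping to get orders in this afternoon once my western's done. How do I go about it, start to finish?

Amplify Pik3ca from the cDNA with cell barcodes attached, sequence it, and match those to Cell Ranger's. First check the 10x chemistry, the knock-in sequence and, by ddPCR on the bulk DNA, the recombined fraction.

Assuming 3' chemistry, order a partial Read 1 primer, two nested forward primers upstream of H1047R, KAPA HiFi, SPRI beads, an R10.4.1 flow cell and the native barcoding kit with its companion enzymes.

Use 10 ng cDNA and roughly 12 cycles per round, piloting one induced animal and one control. Aim for a million reads each, and have next door supervise loading.

Run Dorado and wf-single-cell, call alleles per UMI, and set thresholds using the controls. Barcode matching alone can overcall mutants, so also make a strict set requiring each barcode and UMI pair in Cell Ranger's Pik3ca molecules. Check both sets against the ddPCR.

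Join calls to Seurat, using strict calls to mark the UMAP and identify mutant cell types. Within those, compare by pseudobulk, paired by mouse, using the larger set if strict calls agree in direction. Expect sparse genotyping, and remember that one wild-type molecule doesn't exclude a heterozygous mutant.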